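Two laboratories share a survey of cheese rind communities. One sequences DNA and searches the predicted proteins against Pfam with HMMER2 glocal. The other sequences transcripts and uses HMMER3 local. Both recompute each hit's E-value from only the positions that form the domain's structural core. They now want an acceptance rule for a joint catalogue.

Start from how a wrong hit reaches either table. Glocal searching forces alignment across the whole model and reports many poor matches. Local searching in HMMER3 reports fragments already selected for scoring well. Dropping loop penalties ought to flatter HMMER2, yet HMMER3's wrong hits end up looking stronger. Selection probably contributes, although the cause is unsettled.

The chance of passing a threshold t is therefore conditional on which program p reported the hit:

FPR_p(t) = (p's reported negatives with core E ≤ t) / (all p's reported negatives).

Estimate this by running structurally classified sequences through both pipelines, counting hits outside all of a sequence's superfamily models as negatives.

Because the two curves differ, a shared t gives unequal rates. Instead, fix a rate α and take, for each program, the largest t satisfying FPR_p(t) ≤ α. Expect HMMER3's solution to be two to three orders of magnitude smaller, and test that provisional gap on withheld superfamilies.

Finally, the number of negatives passing is about α times the number reported. Equal rates need not mean equal counts, so both laboratories should publish both.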